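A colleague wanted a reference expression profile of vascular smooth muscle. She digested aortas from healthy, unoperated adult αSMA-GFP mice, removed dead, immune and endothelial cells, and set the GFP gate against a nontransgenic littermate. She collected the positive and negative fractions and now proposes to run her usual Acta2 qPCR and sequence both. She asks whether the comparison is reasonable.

Her comparison is reasonable. GFP-negative cells become a misleading comparator when αSMA is just switching on, as in fibroblasts a few days after infarction, because the protein can appear well before detectable GFP. That situation calls for sorting on the protein or validating a later harvest.

These aortas came from uninjured adults. Their smooth muscle has expressed αSMA for weeks or longer, giving the reporter ample time to accumulate, and there is no wave of newly activated cells to miss. She should keep her GFP sort, run the routine qPCR and sequence as planned.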